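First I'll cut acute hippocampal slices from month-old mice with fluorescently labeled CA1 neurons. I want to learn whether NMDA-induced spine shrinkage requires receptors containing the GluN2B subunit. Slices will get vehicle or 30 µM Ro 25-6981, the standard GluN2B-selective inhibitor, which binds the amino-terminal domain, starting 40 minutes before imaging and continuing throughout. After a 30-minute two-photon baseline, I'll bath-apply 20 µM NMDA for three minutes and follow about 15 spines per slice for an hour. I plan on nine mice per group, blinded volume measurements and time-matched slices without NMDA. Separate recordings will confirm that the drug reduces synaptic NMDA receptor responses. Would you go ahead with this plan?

Spine fluorescence will stand in for volume, so my first concern is whether bleaching or slice deterioration could mimic shrinkage. Both would also appear in the time-matched slices, and blinding limits measurement bias. Spines within a slice are correlated, but nine mice per group should reveal a substantial block with the animal as the unit of analysis.

The harder step is getting from drug sensitivity to a requirement for GluN2B. Ro 25-6981 binds the amino-terminal domain and lowers channel opening. It leaves the receptor in place, able to bind glutamate, with its cytoplasmic tail still attached to signaling proteins. That would be an adequate test if shrinkage depended on current. However, NMDA receptors can drive spine shrinkage without ion flow, even when the pore or glycine site is blocked. NMDA could therefore bind a drug-occupied GluN2B receptor and still send the shrinkage signal through its tail. The drug might happen to disturb that movement too, but nothing here establishes this.

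Would the recordings settle it? They would show that the drug reaches the tissue and reduces current, which may be the very function that shrinkage can do without. Normal shrinkage alongside smaller synaptic responses would then look like convincing evidence against GluN2B, even if the subunit were essential.

I also wonder about exposure. Forty minutes at 30 µM should give ample occupancy, although receptors containing both GluN2A and GluN2B, common at this age, are only partly inhibited even at saturation. Raising an already high dose would sacrifice selectivity without solving either problem.

I would not go ahead with the drug as the deciding test, because I think a misleading negative is a substantial risk. Keep the imaging design, but delete GluN2B postnatally in sparse CA1 neurons, for example with Cre in floxed Grin2b mice, and compare them with control neurons. Confirm loss of the subunit, and compare spines of similar starting size, since deletion can itself alter spines.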